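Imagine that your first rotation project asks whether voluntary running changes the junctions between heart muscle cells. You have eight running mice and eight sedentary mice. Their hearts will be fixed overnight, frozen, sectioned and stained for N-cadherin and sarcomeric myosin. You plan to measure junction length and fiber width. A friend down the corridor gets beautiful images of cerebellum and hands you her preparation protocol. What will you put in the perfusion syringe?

You should put in 3% glyoxal in PBS and nothing else. Suppose your friend's recipe is 9% glyoxal with 8% acetic acid. It serves brain well, but it makes hearts brittle, wipes out sarcomere staining and shrinks the fibers whose width you want. Merely lowering the acid is insufficient, because even 0.8% can cost you most of your N-cadherin contrast. Treat acid as an optional variable.

Stock volume equals final volume times three, divided by stock percentage. For 100 mL, that means 7.5 mL of 40% glyoxal and 92.5 mL PBS. Flush through the left ventricle with PBS, follow with fixative, and leave the heart immersed overnight at 4°C. After washing, give it one night each in 15% and 30% sucrose. Cryosection, then permeabilize for one hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS before staining.

Light crosslinking probably keeps the epitopes accessible, although the evidence is slim. So compare peak-to-valley intensities with briefly fixed and overnight paraformaldehyde controls, and inspect an eosin section for widened gaps before committing your runners.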